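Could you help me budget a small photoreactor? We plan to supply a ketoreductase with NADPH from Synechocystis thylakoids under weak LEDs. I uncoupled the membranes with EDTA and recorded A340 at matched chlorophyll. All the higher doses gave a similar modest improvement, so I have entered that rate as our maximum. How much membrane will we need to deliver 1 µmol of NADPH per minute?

Remeasure that maximum first, or you may prepare about half again as much membrane as necessary. EDTA detaches light-harvesting phycobilisomes as well as F1, which hides much of the benefit under weak LEDs. Expect roughly a third more activity from stripping alone, but about double with antennae replaced.

Strip with 10 mM EDTA, wash into 10 mM MgCl₂, and add purified phycobilisomes until the rate stops climbing. Since gains may vary, check against reconstituted, unstripped membranes given ADP and FCCP. Divide 1,000 nmol/min by your new rate, in nmol/min/mg chlorophyll, to get the milligrams of chlorophyll required.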